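A peak at 60–80 kDa is just where albumin should carry a palmitate-linked oligonucleotide through a sizing column. But I read that it can survive in plasma with no albumin, possibly because scarcer proteins of about that size grip the drug's backbone.

Blots of edited malaria parasites set a similar trap. Leftover Cas9 can share the target's tag, and what is probably a piece of it can run alongside the target. The useful control keeps Cas9 and lacks the tagged target. In neither case does location establish identity.

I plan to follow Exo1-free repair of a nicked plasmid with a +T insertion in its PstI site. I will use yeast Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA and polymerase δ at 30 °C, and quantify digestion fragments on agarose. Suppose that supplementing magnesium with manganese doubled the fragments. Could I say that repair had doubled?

I too would be naming something by where it runs. Repaired plasmid is my albumin, and the hidden contributor is unrepaired plasmid cut once on each strand. PstI nicks the insertion-free strand, and Mlh1-Pms1 can nick the other close by. Since manganese stimulates Mlh1-Pms1, some or all of the increase could involve no synthesis.

Like the Cas9 control, mine must preserve the false signal's source. Under each metal condition I will omit only polymerase, keeping Msh2-Msh6 and every other nicking component, then subtract and compare the differences. I won't subtract a value obtained without Msh2-Msh6, because polymerase δ can then displace strands more freely and make background look too large. For mispair dependence I will use binding-defective Msh2-Msh6(F337A), which still limits displacement.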